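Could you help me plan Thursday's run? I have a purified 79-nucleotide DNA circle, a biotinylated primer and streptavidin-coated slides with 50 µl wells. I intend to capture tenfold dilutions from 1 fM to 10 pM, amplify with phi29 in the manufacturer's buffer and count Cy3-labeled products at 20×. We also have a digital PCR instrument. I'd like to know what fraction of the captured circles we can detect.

A quick run as written would probably understate what you can detect. In that buffer, products flatten across the slide into faint, uneven forms. You would lose the dimmest and count some of the rest more than once.

Make the amplification 15% in PEG 4000 to get close to one bright, round spot from every captured circle. Compaction oligonucleotides are a weak replacement, and there is no reason to add both.

After a two-hour capture at 37 °C, save the unbound material and wash twice. Give each well 15 µl of 50% PEG 4000, 5 µl of 10× buffer, 1.25 µl of 10 mM dNTPs, 1 µl of phi29 (10 U/µl) and 27.75 µl of water, premixed. Keep it sealed and humid at 37 °C for two hours, wash twice, stain, wash again and image at least three fields.

Your detected fraction is (mean spots per field × well area ÷ field area) ÷ (input − unbound circles), with the denominator from junction-spanning digital PCR. It should approach one.

Include wells at 0, 10 and 20% PEG too, comparing counts, brightness and roundness, since 15% has been optimized on only one surface.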